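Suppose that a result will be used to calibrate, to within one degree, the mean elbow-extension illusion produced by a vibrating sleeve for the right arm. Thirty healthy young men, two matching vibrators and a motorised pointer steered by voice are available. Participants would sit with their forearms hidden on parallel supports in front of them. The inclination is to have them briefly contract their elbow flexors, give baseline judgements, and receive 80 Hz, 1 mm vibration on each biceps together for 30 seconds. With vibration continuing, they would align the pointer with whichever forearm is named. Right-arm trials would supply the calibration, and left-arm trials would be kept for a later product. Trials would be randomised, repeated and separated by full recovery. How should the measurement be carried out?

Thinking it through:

Vibration at 80 Hz drives biceps spindle afferents, which the brain reads as muscle lengthening and hence elbow extension. Spindle sensitivity depends on slack left by earlier movements, but the brief flexor contraction takes up that slack consistently. Aftereffects could contaminate later trials, though full recovery and randomisation deal with them. The illusion also develops during the thirty seconds, which is manageable if judgements are made at a consistent moment.

While a participant judges his right forearm, however, his left biceps keeps sending its own false extension signal. Naming one arm does not silence the other. The brain uses signals from both arms to estimate their positions, including the difference between them, particularly when they lie side by side in front of the body. With the sleeve alone, the right arm signals extension while the left signals no change. With both vibrated, that difference largely disappears. Reliance on the difference could shrink the illusion, while pooling the two movement signals could enlarge it. The voice-steered pointer removes the need for a matching arm, but leaves this neural interaction intact.

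Would it be large enough to matter? These illusions commonly span several degrees or more, and a change of just a fifth in a five-degree illusion would consume the entire tolerance. I am unsure of the exact size, but fairly confident that the risk is too large to accept. Repetition would only make the biased mean more precise. Sampling error is already tight: if participants differed with a standard deviation of 2.5 degrees, thirty would give a 95 percent interval of about 0.9 degrees either way.

The calibration should therefore come from vibrating only the right biceps, with the left arm resting, hidden and unvibrated. I would keep the contraction, baseline, pointer and recovery procedure, and take each judgement at a fixed time after onset that matches the sleeve's intended use. Data for the later product should come from separate left-only trials.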